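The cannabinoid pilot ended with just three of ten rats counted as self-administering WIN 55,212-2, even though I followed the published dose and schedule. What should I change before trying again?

I'd change the animals and their feeding before the dose. WIN is a weak reinforcer in rats, and three of ten isn't unusual. My next attempt would use Long-Evans or Lister Hooded rats at 85 to 90% of free-feeding weight, with 12.5 µg/kg per infusion on FR1, a cue light, and two-hour dark-phase sessions for at least three weeks.

These are the causes I'd consider, likeliest first:

- The strain or feeding may have differed from the paper. Sprague-Dawleys acquire poorly, and food restriction is usually needed. Females of the responsive strains tend to acquire faster.
- The rats may have received less drug than you intended, because WIN precipitates and sticks to plastic. Disperse it in a little Tween 80 before gradually adding saline, make it fresh, and confirm that you have the active (+) enantiomer.
- Training may have ended too soon, or your criterion may miss slow, steady responders. Intake is often only 15 to 25 infusions per session, so look for consistent active lever preference across several days. If rats take substantial drug but press both levers, raise the ratio before dropping them, since indiscriminate pressing pays well on FR1. This may not work with WIN, so count them as late acquirers only if they reach 2:1 active to inactive over a preset window.
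- Early infusions may have been aversive. If rats sampled the drug and then stopped, try 6.25 µg/kg and skip priming infusions.

The quickest way to separate these is to plot each rat's daily active and inactive presses. A widening gap calls for more time, barely pressing calls for food restriction and brief lever pretraining, and a sudden drop calls for a catheter check. To test the drug, give spare rats about 0.3 mg/kg intravenously through your actual tubing, which should visibly slow them and lower their temperature.

Include a vehicle group or a substitution phase, since cues and food pretraining can sustain pressing by themselves. A concurrent vehicle group also gives you a better intake cutoff than a borrowed number. If your three responders still have working catheters, try substitution on them now.

If a second pilot is no better, budget for about three implanted rats per responder, or move to THC or cannabis extract vapor self-administration if your question allows it.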